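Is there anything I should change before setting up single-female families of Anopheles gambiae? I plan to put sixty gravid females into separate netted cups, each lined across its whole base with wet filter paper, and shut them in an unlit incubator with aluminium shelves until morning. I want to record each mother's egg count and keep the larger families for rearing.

An overnight egg count comes from a female laying wherever she settles and you examining one chosen surface afterwards. It is trustworthy when that surface catches what she lays.

This can fail in a big cage with a reflective aluminium floor. There, An. gambiae given a dish in the dark often put eggs on the floor, and it is worth looking for them and trying a dim lamp over the dish if you find many.

Your paper runs from wall to wall, so a female laying on the floor of her cup is laying exactly where you want. She cannot reach the aluminium shelves, and there is no separate dish for a lamp to pick out.

Make sure the paper is wet enough to last until morning, label each cup with the mother's number, and count across the whole disc before transferring her eggs to their own tray. Go ahead with the incubator dark.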